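Two days after dosing, lab-grown retinal tissue may barely respond to a morpholino, a synthetic molecule that makes cells skip a segment of RNA. Yet the effect can build for weeks, possibly because entry and RNA replacement are slow. A schedule taken from flat cultures makes a useful molecule look inactive.

Likewise, mice given a tumor self-antigen in a viral vaccine may show little response to it at day 10, when antiviral immunity peaks, but a clear one by day 30, perhaps because the responding cells start out rare. In both cases, a faster process sets the deadline, and lateness is scored as inability.

**Exercise.**

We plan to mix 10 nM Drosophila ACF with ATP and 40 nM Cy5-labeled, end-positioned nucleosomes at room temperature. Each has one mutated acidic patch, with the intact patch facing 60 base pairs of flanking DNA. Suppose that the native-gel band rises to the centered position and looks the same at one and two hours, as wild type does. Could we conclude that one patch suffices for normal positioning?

**Solution.** An impaired substrate is being judged within the time that a normal one needs. Any much slower step will then appear not to happen.

Wild-type centering corresponds to the flat cultures and the antiviral peak. The late response is further sliding: ACF moves the octamer toward its intact patch, here through the center and on toward the far end. With enzyme scarce, this takes overnight to days, probably because ACF works in pairs, which can occupy at most one nucleosome in eight, and slows as the DNA ahead shortens. We would be calling an intermediate the final product.

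The conclusion is therefore unsafe. Sample at 0, 1, 4, 16 and 60 minutes, then at 4, 17, 48 and 90 hours, watching for the band to fall again. Alongside, run 100 nM ACF, adding 15- and 30-second points, and keep a no-ATP sample throughout. Accept an endpoint only when late samples several-fold apart in time agree and resemble the excess-enzyme result.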